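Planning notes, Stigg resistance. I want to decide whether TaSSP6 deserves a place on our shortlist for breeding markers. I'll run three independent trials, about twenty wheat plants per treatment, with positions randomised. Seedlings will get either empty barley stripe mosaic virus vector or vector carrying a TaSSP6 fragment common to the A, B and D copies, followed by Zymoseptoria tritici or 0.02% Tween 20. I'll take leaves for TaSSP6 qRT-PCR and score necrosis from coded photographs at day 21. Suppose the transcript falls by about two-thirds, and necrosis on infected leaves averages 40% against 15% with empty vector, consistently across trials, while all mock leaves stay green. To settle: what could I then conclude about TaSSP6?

I first wonder whether the virus or the silencing simply damages leaves. Both infected groups carry virus, and silenced mock leaves stay green, so neither readily explains an extra 25 percentage points of necrosis.

Could my fragment silence something else? Repeating trials with one fragment wouldn't reveal that. However, an unintended transcript would need near-perfect matches of about 21 nucleotides, substantial knockdown and its own sizeable role in this disease. A close paralogue is conceivable, but nothing here points to one, while I have measured a two-thirds fall in the intended target. I consider TaSSP6 the likelier cause. A transcriptome search is a cheap check, and a non-overlapping fragment would firm up the attribution.

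I also have to remember that necrosis measures symptoms, so I would need pycnidia counts or fungal DNA before claiming that the gene restricts fungal growth.

I would conclude that TaSSP6 very probably contributes to Stigg's resistance to Septoria symptoms, since partial silencing raises necrosis about 2.7-fold, and I would shortlist it. I couldn't yet say which of the A, B and D copies matters, and a usable marker will require a polymorphism that tracks resistance in our breeding material.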